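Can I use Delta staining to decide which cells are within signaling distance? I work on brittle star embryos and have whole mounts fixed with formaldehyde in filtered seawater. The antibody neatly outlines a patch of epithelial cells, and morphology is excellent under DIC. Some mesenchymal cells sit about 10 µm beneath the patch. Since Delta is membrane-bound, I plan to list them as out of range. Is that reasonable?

A membrane-bound ligand can sit on projections that vanish during fixation while their parent cells still stain perfectly. In sea urchin ectoderm, most Ephrin is on such projections, called cytonemes, which reach up to 15 µm from the basal surface. Standard formaldehyde fixatives and methanol both fail to keep them. Your gap is short enough for one to cross, and good DIC morphology cannot exclude that.

What preserves them in urchins is a 20-minute fixation in PEM, probably because it removes calcium and steadies the cytoskeleton. A customary mixture is 4% formaldehyde, 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. Add at least 20 volumes to well-drained live embryos at room temperature, then wash gently.

Support for this is qualitative and limited to one ligand in one species, so brittle star Delta needs its own check. Fix siblings both ways and look for basal threads with phalloidin. If they appear, co-stain for Delta and measure range from the labeled threads. Contact would make signaling possible without proving that it occurs.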